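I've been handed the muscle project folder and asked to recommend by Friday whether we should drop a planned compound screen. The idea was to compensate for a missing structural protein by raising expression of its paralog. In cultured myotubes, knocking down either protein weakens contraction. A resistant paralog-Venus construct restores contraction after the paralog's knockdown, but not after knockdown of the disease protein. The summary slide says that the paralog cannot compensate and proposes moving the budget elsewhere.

Our compounds would raise the native paralog, yet the only protein tested has Venus attached. I can't lean on its self-rescue. A fusion could retain enough binding or activity for its usual role and still fall short as a replacement. Cancelling now might discard a workable approach.

What I need most is untagged paralog in the disease-protein knockdown. I'll request resistant, untagged constructs of both proteins, with Venus made separately, and test them in both knockdowns beside empty vector and the old fusion. I'll compare contraction with unrescued and control myotubes, and blot so that I don't confuse dose with tagging.

If untagged paralog compensates, the screen stays viable, provided a compound could plausibly reach that expression level. If it fails despite good expression and self-rescue, while the disease protein rescues, I have grounds to stop, at least for contraction.

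The slide may prove right. Evidence for tags misleading this way is thin, and I can't give odds. On Friday I'll recommend holding the decision until we have the untagged result.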